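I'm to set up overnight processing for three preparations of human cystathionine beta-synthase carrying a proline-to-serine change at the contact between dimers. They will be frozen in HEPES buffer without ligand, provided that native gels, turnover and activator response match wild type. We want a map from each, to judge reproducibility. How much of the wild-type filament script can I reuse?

What will I actually know when the script starts? Only that the protein passes some tests that lie short of the state I need. Early signs can stay intact when a later step fails, so forecasts built on them run high. I'm reminded of Hydra, where gadolinium produces extra fluid-engulfing cups but no measurable rise in the vesicles they should become, perhaps because the cups abort.

My equivalent of a cup is an oligomer band, which needn't mean a long filament in ice. Turnover and activation add nothing on that point, since a dimer manages both. All three preparations could look normal and still be nearly all dimers on the grid. The script would overlook them three times, and I might blame the purifications.

I should give more weight to where the proline sits, and ask for melting curves beside wild type. A lower melting temperature would add to my doubts, though it could just reflect a destabilized domain.

I'll therefore write the script for single particles: blob picking at dimer dimensions, a box 1.5–2 times the longest axis, a larger pick for pairs, and no helical symmetry. The tracing step goes back in only if screening images show filaments.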